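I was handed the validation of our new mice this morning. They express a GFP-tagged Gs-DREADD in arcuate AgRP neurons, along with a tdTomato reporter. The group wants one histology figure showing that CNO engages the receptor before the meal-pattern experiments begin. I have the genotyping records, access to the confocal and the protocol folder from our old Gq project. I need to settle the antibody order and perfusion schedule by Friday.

The natural first move is to reuse the Gq protocol and stain c-fos. I could even defend it, since Gs activates CREB and CREB regulates Fos. But that last step is not guaranteed. In these neurons, Gs can raise phospho-CREB (pCREB) and keep mice overeating for days without visibly shifting c-fos. I could end up declaring good mice useless.

So I will order anti-pCREB and plot, for each mouse, 100 × double-labelled cells / tdTomato cells. I also need anti-GFP, because the receptor may be too faint to see unaided.

I will inject 1 mg/kg CNO intraperitoneally early in the light phase and perfuse at two hours. Food stays in the cages, since hunger raises pCREB by itself. My comparisons will be saline-treated carriers and CNO-treated reporter-only mice, with a separate 20-hour fast to check the antibody.

Group size must come from a pCREB pilot, using 16 × (between-mouse SD / mean difference)² + 1. The evidence for flat c-fos is slim, so I will stain spare sections for it, without letting it disqualify anyone's animals.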